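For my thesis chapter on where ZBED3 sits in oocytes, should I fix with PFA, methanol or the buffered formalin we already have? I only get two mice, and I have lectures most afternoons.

Use the buffered formalin and make paraffin sections of the ovaries. ZBED3 is associated with the cytoplasmic lattices, whose proteins can form a false rim when PFA-fixed whole oocytes sit overnight before or during the primary. Avoiding that means a same-day, one-hour primary at room temperature, which is awkward around lectures.

Dissect in the morning, fix for about 24 hours, then transfer to 70% ethanol, where the ovaries can wait for embedding. Four ovaries will give plenty of 5 µm sections for repeat attempts. Start with citrate retrieval at pH 6 for 20 minutes and an overnight primary, which is fine on sections and leaves your afternoons free. Include a no-primary control.

Methanol is worth trying on isolated oocytes if your antibody fails on paraffin, so test it on a borrowed ovary section before using either mouse. The rim artefact varies between labs and may spare ZBED3, so check any whole-mount rim by comparing prompt and delayed staining.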